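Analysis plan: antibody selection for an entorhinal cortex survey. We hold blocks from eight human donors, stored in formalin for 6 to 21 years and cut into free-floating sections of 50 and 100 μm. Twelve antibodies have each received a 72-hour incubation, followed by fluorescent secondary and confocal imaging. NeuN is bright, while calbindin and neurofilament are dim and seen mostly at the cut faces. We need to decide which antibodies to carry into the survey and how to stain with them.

No antibody will be excluded on the existing screen. After years in fixative, tissue that labels faintly or superficially in one incubation often labels well when given fresh primary once or twice more. Treating the first result as epitope loss would discard usable reagents, and counting from it would miss deep structures. We will allow about eleven days for retesting, without antigen retrieval or clearing.

**Allocation.** Adjacent sections at each thickness will receive one, two or three primary rounds. We will include the 21-year donor and matching no-primary controls.

**Preparation.** Sections will spend 18–24 hours in phosphate-buffered saline under a 30-watt ultraviolet lamp to reduce autofluorescence that hides weak signal. They will be permeabilized in 0.3% Triton X-100 for 30 minutes, then blocked for two hours with 2% horse serum added.

**Staining.** Each round will last 72 hours at 4 °C with shaking and use freshly prepared primary at 1:200–1:250 in blocking solution. After washing, secondary will be applied for two hours at room temperature. The 100 μm sections will receive a second, fresh application.

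**Analysis.** We will acquire confocal stacks at identical settings and plot background-subtracted intensity against depth. A central trough will be read as probable incomplete penetration, and a continuous fall away from the objective as probable optical loss.

**Decision.** We will adopt the fewest rounds giving the expected morphology and even labeling, provisionally two at 50 μm and three at 100 μm. An antibody that fails three rounds will be exchanged for another against the same target.

**Limitations.** Support is mainly qualitative and strongest at 50 μm, so each antibody must pass separately at 100 μm. Thicker sections are untested. We will not claim that replenishment outperforms a higher concentration or an equally long continuous incubation, since neither advantage is established.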